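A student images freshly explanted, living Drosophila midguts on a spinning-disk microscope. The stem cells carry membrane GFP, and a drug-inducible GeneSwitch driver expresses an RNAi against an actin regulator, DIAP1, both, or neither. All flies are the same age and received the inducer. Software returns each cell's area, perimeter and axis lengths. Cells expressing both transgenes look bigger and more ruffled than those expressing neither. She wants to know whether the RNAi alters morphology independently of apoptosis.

The two groups she has compared differ in DIAP1 as well as RNAi, and DIAP1 can make these stem cells bigger in its own right.

**Question 1. How should she decide whether the enlargement is independent of apoptosis?**

She should first establish that DIAP1 is working, for instance by seeing less stem cell loss. She then plots all four area distributions. The deciding comparison is both transgenes against DIAP1 alone. Additional enlargement supports an independent effect, whereas similar enlargement is inconclusive because DIAP1 could account for it. This effect of DIAP1 is unexplained and thinly documented, so her own guts must supply the baseline.

**Question 2. Why might average ruffling mislead her, and how can she avoid this?**

Larger cells have more convoluted outlines in every genotype. Extra large cells can therefore resemble a lasting defect, while a shortage can resemble rescue. She should calculate form factor as 4π × area/perimeter², together with aspect ratio as major/minor axis, because elongation also reduces form factor. For each genotype, she plots form factor against area and finds the Spearman correlation. If shape depends on size, she picks an area interval common to the groups, verifies that sizes inside it are similar, and records cell counts, since large controls may be scarce. She can skip matching if the area distributions agree or shape is unrelated to area.

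**Question 3. Which tests complete the analysis, and what can she conclude?**

Using one median per gut within that interval, she runs Mann–Whitney tests of both transgenes against DIAP1 alone for persistence, and against RNAi alone for rescue. She repeats these with other boundaries and also reports all-cell results, as growth may be a real part of the phenotype. Similar deformation in both RNAi groups, exceeding that with DIAP1 alone, suggests that apoptosis is not the chief cause. It does not exclude other kinds of cell death.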